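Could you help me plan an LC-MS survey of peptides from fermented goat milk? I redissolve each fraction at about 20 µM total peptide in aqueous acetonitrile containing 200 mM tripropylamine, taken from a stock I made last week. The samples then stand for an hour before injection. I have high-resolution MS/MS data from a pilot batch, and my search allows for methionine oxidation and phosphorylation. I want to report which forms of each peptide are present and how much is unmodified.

A quick search with those settings could miss species and overstate the unmodified share. Tripropylamine can contain propionaldehyde, which forms Schiff bases with peptide N-termini and adds 40.031 Da. Trimethylamine and triethylamine have the same problem, at +12.000 and +26.016 Da. New bottles, distillation and dry solvent are no guarantee, and aqueous stocks may worsen with age.

1. Multiply the amine concentration by its aldehyde fraction. A rough, indirect figure for tripropylamine is 0.05–0.07%, so 200 mM supplies about 100–140 µM aldehyde. That exceeds your peptide concentration, which signals risk but does not predict yield.

2. Search the pilot data again with +40.031 Da as a variable N-terminal modification. Look for both parent and adduct, separated by 40.031 divided by the charge, or about 20.016 for doubly charged ions.

3. Confirm a net gain of C₃H₄ by accurate mass. An N-terminal adduct shifts the b ions and leaves the y ions unchanged. Lysine could also react, so check the site.

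4. Make the most important change, which is to pretreat the base. Mix n-propylamine into a fresh solution at 7–9 mol% of the tripropylamine, or 14–18 mM here. Wait 20 minutes at room temperature before adding peptide. If you later use amine-reactive labels, consider another base, because n-propylamine competes for them.

5. Split one fraction into portions with no tripropylamine, untreated reagent and pretreated reagent. The adduct should appear only with untreated reagent. Add authentic propionaldehyde to a fourth portion as a positive control.

6. If you want to test the stock itself, use headspace GC-MS. Proton NMR can miss these traces, and Schiff's color test is pH-sensitive and only qualitative here.

The evidence rests mainly on a few peptides in molar amine, so your yields may be small. The reaction is also reversible, although adducts can survive acidic LC-MS. Measure their abundance in your split samples before reporting any percentages.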